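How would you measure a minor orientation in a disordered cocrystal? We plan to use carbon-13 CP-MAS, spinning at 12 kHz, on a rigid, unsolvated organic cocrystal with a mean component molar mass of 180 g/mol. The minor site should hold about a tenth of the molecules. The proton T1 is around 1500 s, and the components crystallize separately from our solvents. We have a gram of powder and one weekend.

Your difficulty is that a small signal has to be accumulated from a source that refills slowly. Noise averages away only with many repetitions, and repeating sooner just samples a depleted source. At the best delay, about half an hour, 48 hours gives you roughly ninety scans. The minor site could stay buried, making the crystal look ordered.

Crystallizing with a paramagnetic relaxant is closed to you, but a dry one can work remarkably well. In an aromatic amide solid solution, milling with copper(II) chloride can shorten T1 about a thousandfold without changing the polymorph. Spin diffusion probably carries the effect into the crystals. The evidence is narrow, and your cocrystal might amorphize or react with copper, so try a small portion.

Record its powder pattern, add 1.2 mg of anhydrous CuCl2 per 100 mg (about 1.6 mol%), and ball-mill without solvent at 30 Hz for 30 minutes. Repeat the diffraction, and if new peaks or a halo appear, mill a fresh portion more gently. Run saturation recovery from 0.01 to 30 s, adding a few much longer delays to catch poorly doped material, and acquire at 1.3 times the measured T1. Since milling could alter the disorder unnoticed, check the fitted occupancy against a diffraction refinement of untreated material.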